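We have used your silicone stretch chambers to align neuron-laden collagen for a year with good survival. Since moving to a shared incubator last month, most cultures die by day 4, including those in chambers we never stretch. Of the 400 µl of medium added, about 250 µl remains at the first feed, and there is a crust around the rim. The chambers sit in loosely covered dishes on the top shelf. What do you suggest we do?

Evaporation is almost certainly killing them. Going from 400 to 250 µl concentrates the medium about 1.6-fold, well beyond what neurons tolerate, and the crust is probably dried salts. That also explains why the unstretched cultures die.

Check that the incubator's water pan is full and the door seals properly, then move the cultures to a lower shelf, towards the back and away from the fan. Put the dishes inside a lidded, vented box with an open reservoir of sterile water, which protects them when others open the door. Use more medium if the chambers allow it, and change half every two to three days.

Before using more neurons, weigh chambers containing 400 µl of medium, leave some in the old position and some in the box, and reweigh after your usual feeding interval. Each milligram lost is about a microlitre, and you should aim for under 5% loss. Look underneath too, since wetness or crust there would indicate leaking or wicking over the rim.

If volume holds but cultures still die, check temperature and CO2 independently, ask about disinfectants used in the incubator or pan, and run sister cultures in another incubator. Start afresh rather than using the survivors for data.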